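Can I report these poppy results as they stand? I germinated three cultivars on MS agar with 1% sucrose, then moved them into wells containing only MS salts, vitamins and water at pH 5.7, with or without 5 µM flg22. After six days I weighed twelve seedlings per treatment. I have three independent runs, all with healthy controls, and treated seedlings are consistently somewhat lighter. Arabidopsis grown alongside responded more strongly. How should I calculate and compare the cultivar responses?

Yes, you can analyse these weights in the usual way. The medium becomes a concern when poppy seedlings receive flg22 in liquid containing sucrose, which can conceal growth inhibition even while Arabidopsis responds. Your wells held only salts, vitamins and water. Sucrose in the germination agar is acceptable, so it gives you no reason to repeat the work.

1. Arrange the weights by cultivar, run and treatment. Your twelve seedlings per treatment exceed the recommended minimum of eight, and you already have independent repeats.

2. Find the mean treated weight and mean mock weight for each cultivar in each run. Keep every treated group with its own control, since baseline growth varies between cultivars and between runs.

3. Calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). This gives you three values per cultivar.

4. Plot all three values with their mean, so readers can see how well the response repeats.

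5. To compare cultivars, analyse log weights with cultivar, treatment and their interaction, including run as a block. The interaction asks whether the proportional reduction differs between cultivars. If seedlings shared a well, use the well as the experimental unit. A significant response in one cultivar and a nonsignificant response in another does not establish that the two differ.

6. Report the estimates and their uncertainty, along with both medium recipes, the peptide concentration, the growth conditions and the six-day exposure.

The stronger Arabidopsis response is expected. Responsive poppy seedlings may end up only about a quarter lighter than their controls, so a modest, repeatable reduction is a credible result. Go ahead and report it as flg22 growth inhibition, and describe cultivar differences wherever the comparison supports them.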